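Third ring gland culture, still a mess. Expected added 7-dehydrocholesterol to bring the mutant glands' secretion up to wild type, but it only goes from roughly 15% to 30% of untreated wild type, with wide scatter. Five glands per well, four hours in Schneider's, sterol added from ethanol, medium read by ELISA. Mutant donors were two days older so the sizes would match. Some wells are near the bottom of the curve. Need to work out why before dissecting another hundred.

I'd suspect the measurement and the donors first, although partial rescue may be the true answer. Near the bottom of the curve, 15% and 30% can be hard to distinguish.

Before dissecting, assay any leftover medium less diluted, with standards made in Schneider's, a known ecdysone spike, and gland-free medium containing sterol. Glands release mainly ecdysone, which some 20E kits detect poorly. If signal is limiting, halve the culture volume, or extract with methanol, dry and resuspend in less buffer.

Next, matching size doesn't match stage, and older arrested glands may have deteriorated. Time donors from the last molt, take them before the arrest, and measure size separately.

Delivery comes third, because 7-dehydrocholesterol precipitates and oxidizes. Use fresh stock protected from light, keep ethanol at or below 0.5%, and look for crystals. If you see them, try a cyclodextrin carrier with its own control.

Then run a pilot of about 45 glands, with three per well in 30 µl and three wells per condition. Compare wild type with vehicle or sterol against mutant with vehicle, sterol or 5β-ketodiol, if you can get it. Good output from ketodiol alone points to sterol delivery or a block in the intervening steps. Failure with both suggests a later block or a sick gland. If readings remain marginal, switch to feeding rescue or LC-MS/MS.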